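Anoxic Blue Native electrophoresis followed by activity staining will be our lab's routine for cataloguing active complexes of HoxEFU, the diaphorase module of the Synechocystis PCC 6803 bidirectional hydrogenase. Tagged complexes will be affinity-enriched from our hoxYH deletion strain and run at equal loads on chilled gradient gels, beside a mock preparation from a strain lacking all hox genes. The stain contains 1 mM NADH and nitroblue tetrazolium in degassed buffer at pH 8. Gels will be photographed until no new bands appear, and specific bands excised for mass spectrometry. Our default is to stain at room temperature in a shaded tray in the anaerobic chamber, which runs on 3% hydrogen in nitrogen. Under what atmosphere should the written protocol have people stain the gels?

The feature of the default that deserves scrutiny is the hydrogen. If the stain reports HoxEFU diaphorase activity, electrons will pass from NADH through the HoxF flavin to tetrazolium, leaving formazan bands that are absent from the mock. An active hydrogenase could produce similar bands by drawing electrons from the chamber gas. Conversely, 3% hydrogen gives only about 25 µM in solution, so a complex that depended on it might stain weakly or be missed. Both concerns turn on whether anything in these lanes can use hydrogen.

Hydrogen is activated at the nickel–iron centre of HoxH, and the source strain lacks both HoxH and HoxY. The flavin and iron–sulfur clusters of HoxEFU cannot perform that chemistry, and PCC 6803 has no separate uptake hydrogenase to co-purify. Nor will hydrogen reduce the dye at room temperature without a catalyst. The electron donor is the 1 mM NADH in the tray, whose supply is independent of the gas above it. Raising the hydrogen pressure would therefore reveal no further complexes, and removing hydrogen would eliminate no false bands.

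What the atmosphere usefully provides is the absence of oxygen, which could compete for electrons or damage the clusters during prolonged development. The chamber already supplies that. Unrelated NADH-oxidising proteins would stain under any anoxic gas, and the planned mock and mass spectrometry address them.

The protocol should keep the default, with gels stained at room temperature in the shaded tray under the chamber's 3% hydrogen in nitrogen.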